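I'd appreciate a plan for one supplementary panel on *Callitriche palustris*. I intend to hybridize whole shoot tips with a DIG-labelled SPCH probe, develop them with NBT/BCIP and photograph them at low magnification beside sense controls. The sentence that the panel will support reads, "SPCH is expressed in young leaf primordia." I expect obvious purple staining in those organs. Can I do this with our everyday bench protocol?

You can. Your sentence says that an organ expresses a gene, and a clear stain beside a blank sense control is good evidence for that. In *C. palustris*, colour staining and fluorescence also agree on the broad position of SPCH.

The difficulty comes when the edge of a stain is taken as the edge of expression. In leaf primordia of the related *C. japonica*, SPCH colour is confined to the base, although tyramide fluorescence with clearing and confocal imaging reveals apical cells overlapping the MUTE domain. A claim about limits or overlap would therefore call for comparing detection methods on one matched batch. Yours would remain true however many additional cells another method found.

Fix the shoot tips together, hybridize antisense and sense samples under identical conditions, and stop both colour reactions at the same time. Photograph them with the same lighting and exposure, and point out the stained primordia with arrows. With clear antisense signal and a clean control, submit the panel and the sentence as planned.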